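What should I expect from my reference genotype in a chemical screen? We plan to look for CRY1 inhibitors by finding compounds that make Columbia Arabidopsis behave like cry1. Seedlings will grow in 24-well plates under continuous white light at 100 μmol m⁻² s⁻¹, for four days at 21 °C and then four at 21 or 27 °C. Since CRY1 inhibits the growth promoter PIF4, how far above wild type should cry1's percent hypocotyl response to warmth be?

You're predicting the size of a response from one link in a network with several inputs. Removing a brake needn't enlarge a response in every setting. The outcome can vary with the other inputs and with the organism's stage, and a percentage also depends on what happens to the baseline.

On your schedule, expect cry1 to come out below wild type. Warmth roughly doubles its length, whereas Columbia more than triples. If you select compounds for a larger percent response, you could throw away exactly those that mimic the mutant. Nobody knows why the effect reverses, and the evidence comes from a single allele, so don't infer that CRY1 directly promotes warm signaling.

Your definition of a hit has to belong to one combination of intensity, schedule and day length. The order you expected appears in continuous light at 100 when temperatures are assigned straight after stratification: after four days, wild type barely responds and cry1 more than doubles. Dim that assay to about 10 and wild type responds strongly, with cry1 behind again. Short days can also give a strong wild-type response in bright light.

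For finding inhibitors, the masked condition is the useful one. Keep continuous light at 100, drop the cool pre-growth, and pilot both genotypes in your wells with solvent, using at least 30 seedlings per group and three biological replicates. Record absolute lengths as well, and set your threshold only once cry1 clearly exceeds wild type.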